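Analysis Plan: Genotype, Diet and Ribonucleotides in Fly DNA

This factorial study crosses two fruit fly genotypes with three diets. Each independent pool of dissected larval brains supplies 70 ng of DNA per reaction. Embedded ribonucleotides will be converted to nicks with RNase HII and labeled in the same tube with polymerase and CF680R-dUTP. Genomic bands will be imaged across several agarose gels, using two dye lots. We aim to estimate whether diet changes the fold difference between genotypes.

**Primary requirement.** Every stopped reaction, including controls, will pass through a P30 gel-filtration spin column before loading. Electrophoresis alone is insufficient because fluorescent impurities in the dye stock can occupy the genomic band even when free nucleotide has run clear. They inflate apparent incorporation and compress uncorrected ratios, and dye calibration does not remove them. Any sample loaded unpurified will be repeated or listed only as an upper bound on incorporation.

**Allocation.** All six groups will be balanced across gels and lots. CF680R-dUTP is appropriate because input is under 100 ng. Each extract will have a matched reaction without RNase HII, sharing its gel and lot.

**Lot qualification.** Because the impurities' contribution is not well established, we will measure it for each lot. No-DNA and no-polymerase controls containing the complete dye dose will be run with and without purification. The former detects comigration, while the latter also detects material bound to DNA. Purified controls must be nearly blank, or the set will be purified again. A change of dye, supplier or gel system will trigger requalification.

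**Quantification.** DNA will be measured after cleanup to allow for variable recovery. Each gel will carry its own dye standards and no-polymerase control. We will calculate:

Dye per microgram = (sample intensity − no-polymerase intensity) / (calibration slope × micrograms of DNA in the band).

The matched value without RNase HII will then be subtracted to exclude existing nicks.

**Linearity.** Ribonucleotide-rich and control DNA will be blended in graded proportions at constant total mass and processed like the samples. Only readings within the linear range will be analyzed.

**Comparison and reporting.** We will model log net signal by genotype, diet and their interaction, with gel as a block and one dye lot per gel. Genotype ratios will be reported for each diet with confidence intervals. We will not claim ribonucleotides per genome, since a single nick can take up multiple labels.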